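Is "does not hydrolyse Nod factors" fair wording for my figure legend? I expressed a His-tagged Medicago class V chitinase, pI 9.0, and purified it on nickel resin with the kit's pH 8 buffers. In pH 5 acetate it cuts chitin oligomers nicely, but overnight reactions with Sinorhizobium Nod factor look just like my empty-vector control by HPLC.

Not yet. Your workflow can give exactly that pattern with a real Nod factor hydrolase, so the chitin control settles nothing here. Make a new batch with lysis and elution at pH 7.5. The moment it elutes, add glycerol 1:1 and lower the pH to 7.0 using 500 mM sodium acetate, pH 4.0. Test it right away in 25 mM potassium phosphate, pH 7.0. Don't dialyse, as diluting heavily to 0.25 µg/mL enzyme takes care of the imidazole. Success isn't assured across chitinases, so compare pH 5, 6 and 7 if nothing appears.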